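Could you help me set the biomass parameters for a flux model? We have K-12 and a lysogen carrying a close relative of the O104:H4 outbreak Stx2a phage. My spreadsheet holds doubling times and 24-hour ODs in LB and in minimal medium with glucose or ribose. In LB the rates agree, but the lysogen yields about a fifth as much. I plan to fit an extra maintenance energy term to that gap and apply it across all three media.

Hold off on fitting that term, because it would probably turn cell lysis into an energy cost. In plain LB, lysogens of this group can grow normally and then crash early in stationary phase to about 10-30% of the parental endpoint, apparently by spontaneous induction.

1. Obtain complete 24-hour curves in all three media. Add peak OD and 1 − final/peak to your spreadsheet.
2. For each medium, assay a phage gene and a chromosomal reference by qPCR in the exponential starter and final whole culture. Take ΔCt = Ct(phage) − Ct(reference), then fold increase = 2^[ΔCt(starter) − ΔCt(final)].
3. Exclude endpoints from the energy fit wherever OD falls and phage copies rise sharply.
4. Estimate metabolic costs in minimal media. Defects that do not track the copy increase support a separate cost. If LB carryover gives two growth phases, fit the second.
5. Verify by colony PCR that survivors still carry the prophage.

Induction is an inference from limited evidence, so viable counts across the decline would help. Do not transfer these parameters to all Stx2a lysogens, since those of 933W can release no detectable phage uninduced.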